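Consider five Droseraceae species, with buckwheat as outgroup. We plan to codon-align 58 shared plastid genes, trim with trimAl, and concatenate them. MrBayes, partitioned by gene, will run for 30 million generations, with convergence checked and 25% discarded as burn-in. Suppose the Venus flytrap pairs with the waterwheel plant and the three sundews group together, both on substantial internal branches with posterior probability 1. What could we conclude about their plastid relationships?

It helps to follow the molecule whose history you are reading. A plastid genome is copied and handed down, usually through one parent, with its genes linked together. Substitutions acquired in an ancestor pass to its descendants, and harvesting and extraction do not meaningfully rewrite that record. Your 58 genes are therefore tens of thousands of sites reporting on essentially one genealogy, which makes concatenation appropriate.

Could the program or substitution model have created the groups? Posterior probabilities can reach 1 for a wrong branch when a long alignment is fitted with an imperfect model. That chiefly matters when an ancestral lineage existed briefly and collected so few changes that a small bias outweighs them. Here both internal branches are substantial. As a rough illustration, 0.01 substitutions per site across 45,000 sites represents 450 changes. Another reasonable model would alter the branch lengths somewhat, but is very unlikely to overturn that much signal.

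The buckwheat plastid has also been evolving separately for a long time, so it could attract a fast-evolving ingroup lineage and misplace the root. However, convergent changes would have to mimic a substantial stem, and conserved plastid coding genes within one order are generally far from saturation. Nothing you describe suggests such an artefact, and the groups agree with morphology, with the snap traps on one side and the sticky traps on the other.

You can conclude, with strong support, that the Dionaea and Aldrovanda plastomes are sisters among those sampled, and that the three Drosera plastomes form a clade sister to that pair. This is consistent with a single origin of snap traps. The conclusion covers the plastid lineages of these five species, so it does not by itself establish the nuclear history or the monophyly of all Drosera, and the order among your three sundews depends on support for that separate node.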